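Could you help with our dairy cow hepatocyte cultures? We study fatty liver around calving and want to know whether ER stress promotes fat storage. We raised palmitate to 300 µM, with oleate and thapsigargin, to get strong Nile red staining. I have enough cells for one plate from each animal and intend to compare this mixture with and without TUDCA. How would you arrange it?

Spend the first plate on a palmitate series. The mixture that stains best can conceal TUDCA rescue entirely, and much of its fat may accumulate without thapsigargin.

Try 0, 50, 100 and 200 µM palmitate, plus your usual 300 µM. Retain 25 µM oleate throughout so the cells have something to store. At every level, run triplicates of fatty acids alone (F), with thapsigargin (S), with TUDCA followed by thapsigargin (R), and with TUDCA but no stressor. Include albumin carrier and each drug by itself.

Start with 1 µM thapsigargin, 500 µM TUDCA and an 18-hour exposure. These settings come from human cells, so check nuclear counts and expect the useful range to differ in cattle.

Using lipid per cell, choose the lowest load where S clearly exceeds F. Calculate the rescued fraction, (S − R)/(S − F), and repeat that condition in further animals. Reserve wells for CHOP and spliced XBP1 at four hours, because unchanged fat tells you little unless TUDCA actually relieved the stress.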